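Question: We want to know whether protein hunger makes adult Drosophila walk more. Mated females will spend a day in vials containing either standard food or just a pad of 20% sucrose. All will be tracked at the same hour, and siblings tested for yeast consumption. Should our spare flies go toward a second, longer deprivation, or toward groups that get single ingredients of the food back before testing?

Best answer: Daily activity rhythms are the familiar hazard, but your fixed testing hour handles them. Notice instead that your replacement diet changes more than the missing nutrient. Prolonging such a treatment prolongs all its effects, so a stronger response still won't identify the cause.

Your flies' only drink is concentrated sugar. Larvae kept on it for 90 minutes double their water intake, probably through osmotic loss, and crawl about normally after 15 minutes on water, still without protein. Adults may well respond differently, but any thirst-driven walking would be counted as hunger.

Choose the add-backs, because eating more yeast doesn't show that protein need drives movement. Give one deprived group plain water, trying 15 minutes first, and another yeast. Compare both with fed flies and flies left on sucrose, assessing walking and yeast intake separately, and measure drinking. If water alone restores walking, that points to water balance, whatever the appetite does.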